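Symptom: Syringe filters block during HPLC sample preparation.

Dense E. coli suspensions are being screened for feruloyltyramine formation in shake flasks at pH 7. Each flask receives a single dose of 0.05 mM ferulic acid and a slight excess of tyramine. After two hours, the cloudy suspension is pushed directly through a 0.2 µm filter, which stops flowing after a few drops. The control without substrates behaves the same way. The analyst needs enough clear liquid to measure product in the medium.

Remedy: Remove the cells first. Product solids cause clogging in concentrated conversions, especially after seeding or long cold storage, and those broths are best left to nucleate unaided and filtered fresh. Here, product cannot exceed 0.05 mM, well below its apparent solubility of about 0.2 mM, so there is no precipitation to manage. Cells are blocking the membrane, as the control indicates.

Centrifuge at about 10,000 × g for five minutes and filter only the supernatant. Pass a standard through the same membrane type to check for adsorption losses.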